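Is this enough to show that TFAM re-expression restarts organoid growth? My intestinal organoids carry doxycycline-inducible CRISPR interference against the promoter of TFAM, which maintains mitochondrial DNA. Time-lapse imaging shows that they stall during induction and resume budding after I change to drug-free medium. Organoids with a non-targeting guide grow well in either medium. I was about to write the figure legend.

Not yet. Doxycycline impairs mitochondrial translation, and TFAM-depleted organoids may be unusually sensitive. Removing it could restart their growth while leaving your controls unaffected.

Hold doxycycline constant and give stalled organoids either empty vector or TFAM cDNA driven by a promoter your guide cannot target. Titrate to near-normal protein levels, then compare growth, keeping washout as an additional arm. Recovery with the cDNA supports your claim.

This sensitivity is not consistently seen across labs, so also test your dose on organoids depleted of TFAM without doxycycline.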